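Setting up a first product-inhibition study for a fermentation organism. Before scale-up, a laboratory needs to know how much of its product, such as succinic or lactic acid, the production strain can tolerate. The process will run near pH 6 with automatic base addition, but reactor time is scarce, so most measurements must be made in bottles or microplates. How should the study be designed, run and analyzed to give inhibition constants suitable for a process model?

Measure initial growth rates across a product series in lightly buffered small cultures, then validate the fit in a few pH-controlled reactor runs.

1. Use the production medium, temperature and gas conditions at pH 6, with sealed bottles if the strain needs anaerobiosis or carbon dioxide. A buffer that is harmless alone may strengthen acid inhibition, biasing constants meant for a reactor without it. Pilot 0, 10, 50 and 100 mM MES, each with and without product. Choose the weakest that holds pH, checking that relative inhibition agrees at neighboring levels.
2. Neutralize the product with the process base, because the counterion contributes to inhibition. Include separate chloride controls of that cation matched for ionic strength, about 0.25 M for 100 mM succinate and 0.10 M for lactate.
3. Find the range first, from zero to beyond the target titer, then test eight to ten concentrations concentrated around the decline, using three independent precultures.
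4. Inoculate exponential cells at OD 0.02 to 0.05. Randomize positions, fill edge wells with water and use blanks for each concentration.
5. Fit log OD only while pH stays within about 0.2 units, checking sacrificial cultures. Record lag separately, and measure product and substrate in bottles, since production can continue after growth stops.
6. Fit mu = mu0(1 - P/Pmax)^n by nonlinear regression, or an IC50 curve if the response tails off. Report confidence intervals, pH, buffer, counterion and both total and undissociated acid, and fit production rate separately.
7. Run reactors with no added product and near the half-inhibitory concentration, then predict an independent batch. Internally produced acid can inhibit more than added acid, so trust the reactor where they disagree.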